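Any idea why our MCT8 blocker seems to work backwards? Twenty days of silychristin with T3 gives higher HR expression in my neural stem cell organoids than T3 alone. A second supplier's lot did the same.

Your blocker may well be working. In these organoids, weeks of silychristin plus T3 can raise HR above T3 alone, just as deiodinase inhibition does. Other transporters, such as LAT1 and LAT2, may admit enough T3 to sustain signalling. Why HR rises is unsettled: reduced efflux or clearance, compensation and shifts in cell composition are all possible. Two lots agreeing makes an impurity unlikely.

Judge blockade by T3 depletion instead, since even short exposures may not lower HR. Run vehicle, T3, silychristin and both, plus T3 with 30 µM iopanoic acid. Measure medium T3 by ELISA 72 hours after a complete change, against organoid-free wells. Both inhibitors should reduce depletion, but so does tissue loss, so check size and apoptosis. If you have LC-MS/MS, an unchanged balance of 3,3′-T2 and 3′-T1 suggests transport inhibition, while mostly T2 suggests deiodinase inhibition.

Measure T3 in washed organoids to check for trapping. An HR rise with silychristin alone in T3-free medium suggests an off-target action, and MCT8 knockdown helps test specificity. If you need less signalling, simply lower T3.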